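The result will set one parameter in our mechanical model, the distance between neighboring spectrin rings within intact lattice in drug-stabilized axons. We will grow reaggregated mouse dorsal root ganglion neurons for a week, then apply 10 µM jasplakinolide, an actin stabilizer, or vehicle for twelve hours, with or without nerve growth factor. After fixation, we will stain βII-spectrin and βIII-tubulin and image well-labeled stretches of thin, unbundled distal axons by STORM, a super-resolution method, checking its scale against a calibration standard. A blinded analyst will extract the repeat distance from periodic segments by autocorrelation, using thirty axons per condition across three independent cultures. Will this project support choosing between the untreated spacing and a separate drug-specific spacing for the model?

Neighboring rings sit about 190 nm apart because spectrin tetramers span the gaps between them. Jasplakinolide acts on actin, so it could readily change how much lattice survives, while a change in spacing would require altered tetramer extension. Similar values are therefore likely, and the measurement needs to make such a result informative.

The drug competes with phalloidin for filamentous actin, which would compromise an actin stain. Here the label is on βII-spectrin, so that competition is irrelevant. Antibody size and localization error broaden each band, but they do not systematically move the centers of successive bands apart. Calibration covers scale error, thin unbundled axons avoid superimposed lattices, and any fixation shrinkage should be similar across conditions.

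Removing nerve growth factor for twelve hours can begin to dismantle the lattice, and choosing well-labeled, periodic segments will favor the survivors. That would bias an estimate of lattice abundance or drug protection. The model, however, needs the distance within intact lattice, so those segments are the right population. Patchy loss mainly lowers the autocorrelation peak while leaving its position in place, and vehicle groups in both growth factor conditions separate the drug's effect from that of withdrawal.

Precision is the remaining question. If spacing varied between axons by an illustrative 10 nm, thirty axons would give a standard error near 2 nm per condition, or about 2.6 nm for a difference. Axons from one culture are not fully independent, so the true uncertainty would be somewhat larger, but three cultures will show whether a shift recurs. A change of ten percent, around 19 nm, should stand out, whereas one small enough to escape notice would move the parameter by only a few percent.

The project can be expected, with high confidence, to support the choice between the untreated spacing and a drug-specific one. It measures the quantity that the model requires, in the relevant structures, and should go ahead as planned.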